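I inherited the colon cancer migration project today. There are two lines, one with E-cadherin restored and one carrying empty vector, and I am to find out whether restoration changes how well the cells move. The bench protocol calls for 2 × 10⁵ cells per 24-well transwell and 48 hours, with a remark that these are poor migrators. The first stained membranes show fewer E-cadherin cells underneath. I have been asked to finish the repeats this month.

Before repeating anything, I should picture the top of that membrane. Coverage is cell number × footprint ÷ area, and 2 × 10⁵ cells of 15 µm diameter fill all 0.33 cm². The E-cadherin cells have two days to grip their neighbours. They could stay on top even if each is the better mover, and repeats would simply reproduce that.

So I need 2 × 10⁴ cells per insert and early fixation, however slow the line is. I will run the old density alongside and try both lines at 4, 8 and 16 hours, staying under their doubling time. Looking before I swab, I will pick the first countable time when both sparse cultures are mostly single cells. Low numbers will mean whole-membrane counts and extra inserts.

Then I will divide restored by vector counts at each density, matching the times. Agreement would argue against crowding, which does not always mislead. If the ratios differ, I will show both and base my statement about individual motility on the sparse one.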